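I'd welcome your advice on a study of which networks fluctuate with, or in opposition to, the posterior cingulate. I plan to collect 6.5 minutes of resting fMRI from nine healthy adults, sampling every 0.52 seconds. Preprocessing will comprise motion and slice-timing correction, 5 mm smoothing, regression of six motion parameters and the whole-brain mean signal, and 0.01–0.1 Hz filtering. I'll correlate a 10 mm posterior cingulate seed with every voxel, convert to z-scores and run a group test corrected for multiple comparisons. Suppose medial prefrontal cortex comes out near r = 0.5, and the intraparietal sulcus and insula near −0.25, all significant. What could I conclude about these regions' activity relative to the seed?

You could conclude that medial prefrontal cortex fluctuates with the posterior cingulate, beyond the signal shared across the brain. You could not conclude that activity in the intraparietal sulcus and insula opposes it, because regressing out the whole-brain mean can itself produce those negative values.

After that regression, the residual time series sum to zero across the brain at every time point. Their covariances with the seed must therefore also sum to zero. Since the seed's neighbours and network partners covary positively with it, other regions are forced to come out negative.

The effect can easily be as large as yours. Suppose two regions correlate at +0.2, and each correlates with the global mean at 0.6. After regression, their correlation is (0.2 − 0.36)/(1 − 0.36), which is −0.25. Your result could thus come from regions that were truly opposed, unrelated or weakly positively coupled. Group significance cannot separate these cases, because the same shift occurs in every participant. The medial prefrontal result is more secure, since a correlation of 0.5 remains after the common signal has been removed.

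I would run the analysis both with and without global regression. Simply omitting it leaves breathing and other shared noise that can hide real opposition, so the second version should remove motion, signals from eroded white matter and ventricular masks, and cardiac and respiratory effects. Record pulse and breathing during the scans for that purpose.

If the negative correlations survive in that version, you have reasonable evidence of opposing BOLD fluctuations, though not of one network inhibiting the other. If they appear only after global regression, describe these regions as less coupled to the seed than their shared global signal would predict.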